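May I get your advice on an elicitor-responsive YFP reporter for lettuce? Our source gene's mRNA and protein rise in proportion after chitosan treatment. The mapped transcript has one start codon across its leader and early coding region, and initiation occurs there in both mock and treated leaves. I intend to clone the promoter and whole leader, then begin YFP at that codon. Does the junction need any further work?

Your ordinary fusion is appropriate. Extra junction work matters when a leader switches between two nearby starts, because resting ribosomes can slip past the first and translate a reporter at the second. That calls for a strong first-start context, about 15 nucleotides of spacer and a frameshift together. Your transcript uses its sole start in both conditions, so there is no such switch to tighten. Clone the promoter and leader as planned, place YFP at the native start, and compare fluorescence and reporter mRNA in mock and chitosan-treated leaves.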